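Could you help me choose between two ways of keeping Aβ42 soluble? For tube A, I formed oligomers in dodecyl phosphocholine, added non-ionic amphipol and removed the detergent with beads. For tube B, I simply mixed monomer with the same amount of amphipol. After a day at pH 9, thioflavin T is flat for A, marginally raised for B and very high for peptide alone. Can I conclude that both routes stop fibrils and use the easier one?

Calling the routes equivalent could leave you working with a tube full of fibrils. Amphipol can keep preformed oligomers fibril-free, but monomer mixed with it can fibrillate extensively with hardly any signal, perhaps because bound polymer shields the dye's binding sites. The evidence for this is limited, so check your own tubes. Prepare negative-stain grids of A, B and peptide alone at one time point, include a polymer-only grid, and compare several electron microscope fields from each. If B shows abundant fibrils, the dye is under-reporting. Favor route A in the meantime.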